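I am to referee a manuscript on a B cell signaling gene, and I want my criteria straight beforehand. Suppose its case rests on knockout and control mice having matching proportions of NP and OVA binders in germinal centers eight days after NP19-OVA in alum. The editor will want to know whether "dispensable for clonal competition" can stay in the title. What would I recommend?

I would ask how much of a contest there was. NP19-OVA leaves OVA binders at under about one in fifty germinal center B cells, so NP has almost no ground left to gain. Even germline Nr4a1 knockouts, which exaggerate dominance, look ordinary under those conditions.

Fewer haptens let both populations in. The authors should stain for both and compare their ratio across genotypes with NP9-OVA, where NP prevails, and NP3-OVA, where OVA does. Shifts in opposite directions would support a role in dominance. I would recommend major revision, with the title conditional on those experiments.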